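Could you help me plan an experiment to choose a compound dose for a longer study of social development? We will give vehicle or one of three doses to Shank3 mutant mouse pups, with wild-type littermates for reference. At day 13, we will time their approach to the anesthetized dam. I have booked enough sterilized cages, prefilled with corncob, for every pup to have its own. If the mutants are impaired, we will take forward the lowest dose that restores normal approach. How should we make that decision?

Those prefilled cages will have no smell of home on the floor. Most 13-day-old pups may freeze in such surroundings, even with the dam present. If all groups time out, you could discard a useful dose. If the compound merely reduces fear, you could select a dose for a social benefit it does not have. Correct the floor before comparing doses.

1. Bank soiled bedding from every litter's own cage, allowing 30 cc per trial. Match the collection spot and days since cage change, and plan early if bedding is scarce.
2. Empty each standard test cage and evenly spread a blend of 30 cc of that litter's bedding and 100 cc of clean corncob. Clumps could divert pups from the dam.
3. Keep the dam's position constant, start each pup alone at the opposite end and take five minutes of overhead video. Provide warmth for the dam and waiting littermates.
4. Give every pup a clean, dry cage and a new portion of its own litter's blend, discarding the used one.
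5. Rehearse with untreated pups from several litters, since the recipe has limited support and strains may differ. Most should set off and arrive. If they stay frozen, rework the bedding first. If they move but run out of time, lengthen the trial, weighing the extra separation. Then lock the settings for all doses.
6. Using zones along the dam's belly and back, measure whether the pup enters either, its latency, its combined time in them and its mean distance to the closer one. Measure immobility separately.
7. Include several pups per litter, model litter in the analysis and retain nonarrivals as censored.

Establish that vehicle-treated mutants differ from wild types under these conditions, and then look for the lowest dose that closes the gap. If the improvement consists only of less immobility, do not yet interpret it as restored social approach.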